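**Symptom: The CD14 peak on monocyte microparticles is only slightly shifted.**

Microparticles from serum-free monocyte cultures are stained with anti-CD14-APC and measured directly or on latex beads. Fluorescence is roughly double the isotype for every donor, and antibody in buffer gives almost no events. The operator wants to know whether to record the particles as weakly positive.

None of these controls tests anti-CD14 on particles lacking CD14, where sticking alone can double fluorescence. Prepare particles identically from confirmed CD14-negative cells, such as T and B lines, and stain equal amounts with the same antibody concentration. Subtract their fluorescence, and record a positive only if the remainder consistently exceeds the spread among negative preparations. Otherwise, record no specific staining detected.

For bead assays, also stain blocked, particle-free beads, as blocking is not always effective. If they stay bright, try staining and washing before coupling. Retain the negative particles either way.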